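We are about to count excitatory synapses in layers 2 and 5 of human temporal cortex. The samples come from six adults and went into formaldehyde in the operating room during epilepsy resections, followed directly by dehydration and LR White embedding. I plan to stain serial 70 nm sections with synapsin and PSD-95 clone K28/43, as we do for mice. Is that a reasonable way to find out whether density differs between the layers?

Yes, go ahead with K28/43. That clone can lose nearly all specific labeling in resin-embedded autopsy cortex, and it gives dense nonspecific labeling after osmium. Those materials call for screening sibling clones. Your tissue was fixed at surgery and embedded without osmium, conditions in which K28/43 works well, so there is no reason to replace it.

Titrate on spare ribbons from a few patients and run your ordinary staining checks. Puncta should generally continue through at least two sections, lie next to synapsin and stay out of nuclei. Mask lipofuscin, since adult human cortex contains autofluorescent granules that can be mistaken for label.

Next, stain both layers from each patient in the same batch and image them with matching settings. Align the sections, count PSD-95 puncta apposed to synapsin, and divide by the neuropil volume sampled. Average the fields within each layer and make a paired comparison across the six patients. As with any density difference, confirm a lower count with a second clone before giving it a biological explanation.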